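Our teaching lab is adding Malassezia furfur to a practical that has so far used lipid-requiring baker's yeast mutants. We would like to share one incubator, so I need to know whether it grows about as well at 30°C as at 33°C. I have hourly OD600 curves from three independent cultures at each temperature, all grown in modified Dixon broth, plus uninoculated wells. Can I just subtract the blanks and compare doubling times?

Yes, you can. Moving from baker's yeast mutants to Malassezia causes trouble when single fatty acids are supplied in defined medium with Brij-58. Starved Malassezia does not grow in that carrier, so such experiments call for Tergitol NP-40. Your cultures are in modified Dixon broth, which supplies its own usable lipids and contains no Brij. You have no carrier to replace, and lipid brought in with the inoculum does not confuse a question about temperature. Analyze the curves you have.

1. Subtract the uninoculated broth reading from each culture reading, matching the plate and time point. Dixon broth has appreciable background, so use each temperature's own blanks.
2. Plot the natural logarithm of corrected OD600 against time for every well. Leave out early values that cannot be distinguished from the blank.
3. Look for abrupt jumps caused by bubbles, condensation or clumps, and apply the same exclusion rule at both temperatures.
4. Fit a straight line to the exponential portion, using a similar density range throughout and staying within the reader's linear range.
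5. Calculate doubling time as ln(2) divided by the slope. Average any replicate wells within a culture, so that you have three independent values per temperature.
6. Report the difference in mean doubling time with a confidence interval. If each starter culture was split between the temperatures, use the paired differences. With only three cultures, a small difference may remain uncertain.
7. Compare the time needed to reach the density your students will use, since a longer lag can affect the timetable even when doubling times are similar.

If the cultures at 30°C reliably reach that density by the class session, share the incubator. If they get there somewhat later, inoculate them correspondingly earlier, and confirm the timing once in the vessels the class will use.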